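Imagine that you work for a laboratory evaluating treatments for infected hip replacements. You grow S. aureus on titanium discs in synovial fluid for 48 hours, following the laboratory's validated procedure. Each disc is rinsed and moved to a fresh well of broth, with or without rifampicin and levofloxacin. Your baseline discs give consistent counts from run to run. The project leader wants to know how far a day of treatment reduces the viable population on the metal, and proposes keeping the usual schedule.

Treat the discs at the validated 48 hours, so that every group starts with biofilm of the same age. Your project leader is right.

When would we need to reconsider the clock? We would do so if our target were bacteria floating in joint fluid. In shaken synovial fluid, S. aureus gathers into 5–30 µm aggregates in roughly six hours and into visible clumps by roughly nine. The moment of dosing then selects a size, which may influence the drug's effect. Reports from different laboratories are mixed, so for that work you would verify the timing under your own microscope and challenge both sizes.

But these discs are rinsed and transferred. The floating population stays behind, and what you measure is attached to titanium. The timetable for suspended aggregates does not apply, and the ordinary biofilm procedure will do.

First, assign replicate discs at random to baseline, treatment and untreated groups, and include an uninoculated disc to check sterility.

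Second, rinse them all in the same way at 48 hours. Harvest the baseline group immediately, so that you know the load at the start of treatment.

Third, incubate the remaining discs for 24 hours in equal volumes of broth, with or without the antibiotics.

Fourth, rinse away the drug and loose cells. Recover the attached bacteria with your validated sonication and vortexing procedure, just as you did at baseline, then dilute and plate them.

Fifth, convert the colony counts to CFU per square centimetre and take base-ten logarithms. Subtract the treated mean from the baseline mean to obtain the log reduction. Report the comparison with untreated discs too, along with your detection limit.

Finally, repeat with independent cultures, and describe the result as activity against 48-hour biofilm on titanium. That is the question you were asked.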